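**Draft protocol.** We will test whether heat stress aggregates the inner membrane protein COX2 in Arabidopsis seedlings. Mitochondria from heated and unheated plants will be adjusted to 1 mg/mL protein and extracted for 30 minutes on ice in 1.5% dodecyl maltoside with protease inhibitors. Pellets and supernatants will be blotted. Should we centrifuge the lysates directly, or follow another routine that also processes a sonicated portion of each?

**Comments.** Unequal detergent-to-protein ratios are the usual objection, but your matched concentrations dispose of that.

My concern is that whatever collects in one place will be recorded as a single substance. Anything else collected there raises the estimate, and a control need not contain the same extras. Calipers on a small mouse cheek tumor have this fault: they enclose muscle too, and can register a tumor that is barely there.

Your equivalent of muscle would be COX2 in incompletely dissolved membranes or loose clusters, which could make heat seem to produce resistant aggregates. In LONP1-depleted cells, sonication releases much of the detergent-insoluble COX2 while matrix aggregates persist. Plants may differ, so take the second route and find out.

1. Save some input, and halve each lysate.
2. Sonicate one half in the detergent, starting with eight 5-second pulses on ice and avoiding foam.
3. Spin both at 20,000 × g for 15 minutes at 4°C.
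4. Dissolve washed pellets in the original volume of 8 M urea with 1% SDS, and blot equal volumes.
5. Confirm that a known aggregate stays pelleted and VDAC is extracted.
6. Infer aggregation only if the excess COX2 in heated samples' pellets withstands sonication.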